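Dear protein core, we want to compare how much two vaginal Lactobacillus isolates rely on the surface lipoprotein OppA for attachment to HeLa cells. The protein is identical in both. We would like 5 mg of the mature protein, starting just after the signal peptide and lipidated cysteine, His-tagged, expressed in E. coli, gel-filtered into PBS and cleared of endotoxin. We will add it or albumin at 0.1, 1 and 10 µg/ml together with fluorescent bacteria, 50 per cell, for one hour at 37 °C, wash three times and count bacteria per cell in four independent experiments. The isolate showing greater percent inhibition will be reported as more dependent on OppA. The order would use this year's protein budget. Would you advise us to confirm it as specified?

The construct looks sensible to me. Dropping the signal peptide and lipidated cysteine should give soluble protein, gel filtration removes aggregates, and endotoxin clearance limits effects on the HeLa cells. The sequence is identical in both isolates, so one preparation serves for both. Assuming a mass near 60 kDa, the top dose is about 170 nM, which may or may not compete well, but the dose series would show that.

What bothers me more is what an OppA well contains that an albumin well doesn't. Albumin controls for added protein, but it isn't expected to coat the same sites on the cells. If OppA occupies host molecules such as glycosaminoglycans, it can also obstruct any other adhesin that uses them. An isolate making little use of its own OppA could then be strongly inhibited.

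The protein is also present alongside the bacteria for the whole hour. It could adsorb to their walls, clump them or bridge them to the HeLa cells, offsetting inhibition. Would these effects cancel between isolates? Only if their surfaces and other adhesins were alike, and an identical OppA sequence tells me nothing about that. Lactobacilli vary widely in surface proteins, polysaccharides and aggregation. Expressing the result as a percentage corrects for baseline attachment, but neither that nor four repeats removes a bias specific to one isolate.

Could I rescue the design by pretreating the HeLa cells and washing before adding bacteria? That would largely remove effects on the bacteria, but it would still measure reliance on the sites OppA covers. To measure reliance on OppA itself, I need to disable it on the bacterium.

I don't know that the ranking would be wrong, but I'm fairly sure this assay couldn't justify it, and it takes the year's budget. I would advise against confirming as specified. I would hold the order and recost it as a smaller antigen batch for raising anti-OppA Fab fragments, then compare the isolates after saturating pretreatment with those or with nonimmune Fab.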